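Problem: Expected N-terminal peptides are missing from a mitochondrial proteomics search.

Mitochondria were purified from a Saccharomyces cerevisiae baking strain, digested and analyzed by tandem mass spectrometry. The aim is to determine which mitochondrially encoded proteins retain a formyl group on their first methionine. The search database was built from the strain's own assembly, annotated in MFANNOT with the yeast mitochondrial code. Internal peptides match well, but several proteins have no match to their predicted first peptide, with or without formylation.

Likely cause: The database entries may begin too early. With table 3 selected, MFANNOT can take an in-frame AUA in the upstream DNA as the initiator. Internal peptides still match, but the true first peptide is buried behind residues that the cell never makes.

Remedy: Rebuild the database before changing the sample preparation.

1. Reannotate the assembly using `-g 4` to set the gene boundaries.
2. Assemble each coding sequence from its exons and translate it with table 3.
3. Replace the mitochondrial entries with these translations. Do not use the proteins from the table 4 run itself. They carry leucine for threonine at CUN and isoleucine for methionine at AUA, which changes peptide masses.
4. Check that the core genes now start at AUG and agree with curated reference proteins, then repeat the search.

If peptides are still missing: Examine the intron boundaries, and consider N-terminal processing or poor recovery of hydrophobic peptides. An absent match alone says nothing about formylation. If convincing spectra directly support an alternative start, give them priority over the predicted AUG.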